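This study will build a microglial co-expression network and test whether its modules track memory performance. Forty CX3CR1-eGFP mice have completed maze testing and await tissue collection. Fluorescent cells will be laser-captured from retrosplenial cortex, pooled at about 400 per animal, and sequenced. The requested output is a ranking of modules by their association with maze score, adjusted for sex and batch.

Modules could reflect mispicked cells if fresh freezing dims eGFP, or RNA damage if brains are fixed. We will instead use fixative-free sucrose preservation, which keeps cells distinguishable after ethanol and xylene. Mice will receive 20-ml perfusions of PBS and then 20% sucrose in PBS. Brains will spend the night refrigerated in 30% sucrose in PBS before isopentane freezing at −40 °C. Given the narrow evidence, cohort collection will await a pilot showing visible cells after drying and RIN above 8. Module scores will then be regressed on maze score, sex and batch.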